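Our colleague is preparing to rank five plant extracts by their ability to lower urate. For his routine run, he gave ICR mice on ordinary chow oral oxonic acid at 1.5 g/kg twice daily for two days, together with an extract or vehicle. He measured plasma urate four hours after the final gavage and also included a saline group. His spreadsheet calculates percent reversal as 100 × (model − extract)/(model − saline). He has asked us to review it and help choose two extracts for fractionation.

The ranking depends on the denominator, so inspect that first. Percent reversal assumes that the model group stands clearly above saline. In ICR mice fed standard chow, this dose given for one to three days can leave the two nearly equal at four hours, seemingly because some uricase remains active. Dividing by a difference near zero turns ordinary noise into impressive percentages. An extract might lower normal urate, but that would not show reversal of an induced rise.

He should calculate model minus saline in µM, with its confidence interval. If the gap is clear and large relative to its uncertainty, he can rank the extracts. That is possible, since the evidence is sparse and laboratories report different outcomes. Otherwise, fractionation should wait while he does the following.

1. He should choose a regimen without extrapolating from injected doses. Adding 1.5 g/kg inosine to each gavage gives roughly 120 µM, which is merely low normal for a person. Potassium oxonate alone, at 250 mg/kg orally each day for seven days, can also raise urate in male Kunming mice. That option requires checking for kidney injury and establishing the size and timing of the rise.
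2. He should pilot saline and inhibitor, plus inosine and the combination if he uses the precursor. Bleeds near one, two, four and eight hours will show when a usable gap exists.
3. He should transfer plasma immediately into ice-cold 5% perchloric acid and measure within a day. Fresh stock at about 0.5 mg/mL should supply standards from below baseline to around 300 µM, adjusted after the pilot.
4. He should repeat the screen at the verified time. With inosine, reversal becomes 100 × (combination − combination with extract)/(combination − inhibitor alone).

Extracts should be tested during induction with concurrent controls, because urate drifts back toward baseline within one to three days of stopping the combination.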